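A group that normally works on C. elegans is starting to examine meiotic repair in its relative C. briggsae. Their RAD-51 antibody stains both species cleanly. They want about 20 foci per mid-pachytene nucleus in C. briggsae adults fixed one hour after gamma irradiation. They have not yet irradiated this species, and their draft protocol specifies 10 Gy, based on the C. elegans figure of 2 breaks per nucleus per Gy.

Question 1: Would 10 Gy reach the target even in C. elegans?

It would probably give only about 12 foci, endogenous ones included, and 25 would take about 30 Gy. Each Gy adds around 0.7 foci, a third of the assumed break yield. Fewer breaks may form, or some may be repaired quickly or without RAD-51, so foci cannot be equated with breaks.

Question 2: How should the group choose its dose?

They should start from (target foci − 5) / 0.7, which gives about 21 Gy. That line comes from one laboratory's C. elegans counts, and findings elsewhere are mixed, so C. briggsae needs its own calibration. They should test 0, 10, 20, 30 and 45 Gy, scoring at least six gonads per dose across two biological replicates. They can then interpolate and confirm the dose in a fresh batch.

Question 3: Why not use a very large dose to be sure of enough foci?

In C. elegans, foci normally favor the outer thirds of chromosomes. That preference survives 30 Gy but is essentially gone by 60 Gy. If position matters, the group should favor 30 Gy or less and check the distribution along traced axes.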